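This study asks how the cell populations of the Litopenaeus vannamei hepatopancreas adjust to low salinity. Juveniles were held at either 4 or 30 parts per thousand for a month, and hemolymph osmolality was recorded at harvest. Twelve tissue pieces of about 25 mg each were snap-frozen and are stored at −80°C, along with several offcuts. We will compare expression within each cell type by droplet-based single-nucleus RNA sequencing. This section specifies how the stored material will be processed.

Nuclei will be isolated without detergent and without a lysis incubation. In this tissue, freezing followed by thawing in buffer is enough to release them. The customary five to ten minutes in 0.03% Tween-20 would therefore act on bare nuclei and could make them unusable. RNase and protease inhibitors cannot be expected to prevent that damage.

The salt stock will contain 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. Mincing buffer will consist of 2 mL stock, 20 µL of 2% BSA and 1.86 mL nuclease-free water. Wash buffer will be equal volumes of stock and water, with RNase inhibitor at 40 U/mL.

The operator will handle each piece as follows.

1. Transfer it directly from dry ice to 1 mL of mincing buffer on ice, so that it thaws submerged.
2. Cut it finely with spring scissors for one minute.
3. Pipette for 30 seconds with a P1000 and another 30 seconds with a P200.
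4. Strain at 40 µm and then 20 µm to remove debris that could clog the chip.
5. Rinse the well and both strainers with 1 mL of mincing buffer, and add 3 mL of wash buffer.
6. Centrifuge for five minutes at 500 g and 4°C.
7. Resuspend in 20 µL of wash buffer per milligram of tissue, which is 500 µL here.

Support for omitting detergent is qualitative, and the times and salt levels are working values, so an offcut will be processed and stained first. We will proceed if it shows free, smooth, intact nuclei with little debris. Blebbing or rupture will prompt gentler handling, and swelling will prompt a comparison with full-strength salts. Because a low count can mean that nuclei were destroyed, disruption will be increased only if nuclei remain visibly trapped in cells or fragments.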